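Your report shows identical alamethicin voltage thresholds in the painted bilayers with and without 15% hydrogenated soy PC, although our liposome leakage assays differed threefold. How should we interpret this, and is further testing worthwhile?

The likeliest explanation is that the painted bilayers contained much less hydrogenated soy PC than the nominal 15%, so the identical thresholds should not be read as evidence that it has no effect. This lipid melts at about 53 °C and dissolves poorly in decane at room temperature. It can precipitate or stay in the annulus, whereas properly prepared liposomes keep roughly the intended composition.

Two other explanations are plausible. The lipid may be present as ordered domains, with alamethicin inserting into the remaining fluid regions at an unchanged voltage. The assays also measure different things: leakage depends on peptide binding, pore lifetime and packing defects, while the threshold reflects voltage-driven insertion into a film whose retained solvent can mask thickness changes.

A short round of testing is worthwhile, in this order:

1. Inspect and centrifuge the painting solution at the recording temperature. A pellet found only in the 15% mix supports exclusion, although a clear solution does not prove incorporation.
2. Check the leakage result with matched vesicle sizes, measured lipid concentrations and peptide-free controls. Hydrate and extrude both preparations at 60 to 65 °C, since lipid lost on the filter raises the effective peptide dose.
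3. Repeat the thresholds in folded bilayers, using at least five membranes per composition with the same peptide concentration, ramp rate and current criterion. Include a second peptide concentration to confirm that a shift is detectable, and record channel lifetimes too.
4. If folding is unreliable, patch giant vesicles electroformed at about 60 °C. A fluorescent lipid that prefers the fluid phase will also reveal large domains.

If you only have a painting cup, try delivering both compositions from water, so the lipid need not dissolve in decane. Vacuum dry a 30 mM suspension over the aperture, rehydrate, push buffer through the plug and reseal with a brush dipped in plain decane. Incorporation is uncertain for this lipid and solvent remains, so only a shift would be informative.

A shift in folded membranes would point to an artifact of painting. If the thresholds still match and the leakage difference holds, binding or pore kinetics become the better explanation. If you only need to know how the liposome formulation behaves, step 2 is enough, and I would rely on the leakage data.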